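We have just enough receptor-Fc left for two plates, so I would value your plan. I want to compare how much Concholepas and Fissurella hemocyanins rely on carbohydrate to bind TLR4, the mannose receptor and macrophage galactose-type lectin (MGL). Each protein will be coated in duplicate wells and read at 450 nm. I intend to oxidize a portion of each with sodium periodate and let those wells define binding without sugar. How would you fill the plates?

Make room for PNGase F-treated protein, because your oxidized wells will contain chemically modified ligands and cannot define binding without sugar. Periodate boosts MGL binding to Fissurella hemocyanin while cutting mannose receptor and TLR4 binding. Concholepas hemocyanin binds no MGL before or after treatment. Digests also keep some glycan, but they show which changes belong to periodate alone.

Give each hemocyanin one plate, with native, oxidized and digested forms coated equally and probed with all three receptors. Count decreases common to both treatments as evidence of glycan involvement, and report Fissurella's MGL increase as oxidation-induced.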